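To measure how heavily the mould Neurospora mutates duplicated DNA during sex, geneticists cross two strains and count changes in the offspring. One customary partner barely performs the process, probably because of a faulty gene, so averaging the parents understates the usual rate.

Fly workers testing a maternal mutation can be misled too. Their inbred control stock may lose many embryos very early, making the mutant's poor hatching seem unremarkable. Each trusted reference has a defect of its own, which passes silently into the measurement.

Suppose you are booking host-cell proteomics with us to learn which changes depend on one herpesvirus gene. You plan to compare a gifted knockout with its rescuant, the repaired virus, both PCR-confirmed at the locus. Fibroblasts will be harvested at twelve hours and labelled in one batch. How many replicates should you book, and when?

Your rescuant is just such a reference, and its protein profile is your baseline. Stray mutations in either virus could add or erase hits. They would recur in every replicate, so a larger booking could simply make the wrong attribution more convincing.

Please schedule whole-genome sequencing of your actual inocula first. Pairs from experienced laboratories can pass locus checks while differing by a dozen or more protein-altering mutations. We will look for substitutions, deletions and foreign sequence that the two don't share. If any turn up, allow time to rebuild from one clone and resequence. Once only the knockout distinguishes them, run a pilot from those same frozen lots and use its variance to set your replicate number.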